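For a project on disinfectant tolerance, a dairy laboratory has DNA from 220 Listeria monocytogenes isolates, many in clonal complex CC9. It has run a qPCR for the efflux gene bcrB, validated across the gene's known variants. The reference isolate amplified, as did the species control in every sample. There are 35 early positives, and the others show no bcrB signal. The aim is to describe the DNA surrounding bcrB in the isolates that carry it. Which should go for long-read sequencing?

The choice follows from the two links between an isolate and its result. Ancestry, together with gene gain and loss, determines whether the isolate has the gene. Extraction and amplification then determine whether a gene that is present gives a signal.

Let d be the fraction of wanted isolates lacking the gene, and e the chance that the assay misses a carrier. The fraction of wanted isolates lost by discarding negatives is d + (1 − d)e.

When a gene stands in for a strain, d can be substantial, because members of one clone may lose it while remaining otherwise almost identical. This happens with the CC9 marker lmo1118. Tracing such a strain requires assigning negatives to other complexes and sequencing those left over.

Here the wanted isolates are defined by carrying bcrB, so d is zero. A relative that has lost the gene falls outside the question. The expression reduces to e, ordinary assay failure, which the validation and sample controls already address.

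Set the negatives aside, sequence the 35 positives, and assemble and annotate the regions around bcrB.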